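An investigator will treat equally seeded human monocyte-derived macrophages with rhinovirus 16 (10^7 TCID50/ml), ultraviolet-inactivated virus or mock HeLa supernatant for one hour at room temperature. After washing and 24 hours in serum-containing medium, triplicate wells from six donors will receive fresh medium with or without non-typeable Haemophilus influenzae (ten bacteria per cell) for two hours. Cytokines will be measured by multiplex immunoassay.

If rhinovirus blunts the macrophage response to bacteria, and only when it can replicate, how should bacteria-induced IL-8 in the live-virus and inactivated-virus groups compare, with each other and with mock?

Let's follow the IL-8 from the cells to the reading. We start with equal numbers of macrophages, expose them, wash and wait 24 hours. Any IL-8 made during that day leaves with the old medium, so we measure what is released during the final two hours. That is early, but long enough for macrophages to respond to ten bacteria per cell. Virus-treated cells may still be secreting IL-8 on their own, which could hide a blunted response in the raw concentrations. We have matching wells without bacteria, so we subtract each group's own baseline within each donor.

Next we ask whether the source has shrunk. If live virus killed or detached macrophages, we would get less IL-8 even if each survivor responded normally. To mimic a halved response, though, we would need to lose roughly half the cells. Rhinovirus 16 replicates poorly in macrophages and generally causes little death over a day, unlike its effect in HeLa cells. Two hours with this modest bacterial dose is also unlikely to kill many. A viability and cell count at harvest would document that, but we should not expect cell loss to drive the comparison.

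Finally, the secreted IL-8 goes into the supernatant and the immunoassay. It is stable over this interval, and small losses to plastic or cells should be similar across groups, so the ranking carries through to readings within the standard curve.

If the hypothesis holds, we expect bacteria-induced IL-8, meaning the value with bacteria minus the value without, to be lower after live virus than after either inactivated virus or mock. The inactivated-virus group should be about equal to mock.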